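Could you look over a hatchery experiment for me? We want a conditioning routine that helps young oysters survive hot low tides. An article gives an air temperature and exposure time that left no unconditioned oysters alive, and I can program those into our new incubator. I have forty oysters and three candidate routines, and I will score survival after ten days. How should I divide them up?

Most people would give each routine thirteen oysters, keep one as a control, and treat every survivor as a success. But if unconditioned oysters sometimes survive in your incubator, all three routines could appear to work while doing nothing.

Start by finding how many oysters the article tested at that exposure. It may have been only one. If the number is small or missing, consider the lethality unverified, even with an extra degree of heat.

Next, budget for living controls. For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d animals, where p is the mean of the two survival rates and d is the gap between them. Planning for 30% survival without conditioning and 80% with it gives twenty per group. Those rates are guesses, and a narrower gap would need more.

Your stock therefore supports one routine. Choose the most promising, randomize twenty oysters to it and twenty to no conditioning, and heat them together. Compare survival with Fisher's exact test, and examine both groups using a gill damage score fixed in advance.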